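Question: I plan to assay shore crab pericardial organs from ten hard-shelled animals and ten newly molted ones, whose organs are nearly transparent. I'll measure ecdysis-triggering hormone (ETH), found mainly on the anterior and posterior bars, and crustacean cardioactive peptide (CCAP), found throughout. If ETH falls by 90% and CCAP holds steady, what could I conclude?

Best answer: Your target occupies the edges of something that gets pared down before measurement. When the lost part is distinctive, the remainder misrepresents the whole. Genome software that clips off unaligned sequence ends does this, making real genes look absent.

Those bars tear off easily around the molt, so your second group will tend to read low even without release. Incomplete dissection alone can mimic about 95% depletion, and CCAP cannot expose this because it doesn't share ETH's distribution.

Score the bars before extraction, exclude incomplete organs, and report exclusions by stage. Test release directly in hemolymph sampled through ecdysis. Without verified completeness, report only the amounts recovered, say that tissue loss could explain them, and give no percentage released.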